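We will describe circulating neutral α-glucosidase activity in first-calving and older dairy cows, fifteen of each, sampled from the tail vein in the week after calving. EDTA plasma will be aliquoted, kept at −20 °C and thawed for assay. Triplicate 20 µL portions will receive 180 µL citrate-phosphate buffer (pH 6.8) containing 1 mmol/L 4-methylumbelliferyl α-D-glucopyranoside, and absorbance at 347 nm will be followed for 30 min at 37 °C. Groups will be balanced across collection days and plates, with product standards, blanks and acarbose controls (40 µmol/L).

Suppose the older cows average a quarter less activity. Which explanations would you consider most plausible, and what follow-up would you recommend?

Let's follow the enzyme from cow to number. It enters blood from tissues, is diluted in plasma and is eventually cleared. EDTA should spare it, because these glucosidases need no metal cofactor.

Could freezing destroy some? Possibly, but our aliquots are thawed once and collection days are balanced. Equal fractional losses preserve the ratio, so older cows' enzyme would need to lose an extra quarter, which is unlikely.

In the well, released methylumbelliferone absorbs at 347 nm. Haemolysis or lipaemia mainly adds a constant background, which drops out of the slope, while standards and acarbose controls check the response and its source.

We should therefore read the difference as real. The likeliest explanation is age- or parity-related release or clearance, since first-calvers are still growing. Older cows' greater milk yield and energy deficit come next, possibly acting through intestinal enzyme release. Plasma dilution alone would require a third more volume, which is implausibly large.

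We should follow both groups from before calving to about eight weeks after, recording intake, yield, fatty acids, β-hydroxybutyrate and albumin. A persistent gap would favour age, while one confined to early lactation and tracking energy deficit would favour metabolic strain.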